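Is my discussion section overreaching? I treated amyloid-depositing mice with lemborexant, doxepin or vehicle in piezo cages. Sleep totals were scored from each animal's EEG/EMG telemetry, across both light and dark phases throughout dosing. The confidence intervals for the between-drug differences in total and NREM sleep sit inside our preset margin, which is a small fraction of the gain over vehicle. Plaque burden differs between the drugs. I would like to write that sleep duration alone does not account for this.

Your statement is reasonable, and you can keep it.

This kind of argument runs into trouble when the sleep totals come from the piezo sensors. Those infer sleep from a still body and regular breathing, which an awake but sedated mouse can also show. One drug can then collect more false sleep than the other, and doses that look matched may produce different amounts of real sleep.

Your totals came from EEG/EMG, which distinguishes quiet wakefulness from sleep using brain and muscle activity. The cage sensors played no part in the match, so there is no piezo bias to correct and no reason to add a validation cohort. You also compared the drugs directly and showed that any difference is small relative to the gain, which is what a claim of equal duration requires.

Go ahead with your usual plaque comparison, and report the sleep differences and their intervals beside it. Keep the word "alone" in your sentence. Equally long sleep can still differ in depth, so you have not shown that the plaque effect is unrelated to sleep.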